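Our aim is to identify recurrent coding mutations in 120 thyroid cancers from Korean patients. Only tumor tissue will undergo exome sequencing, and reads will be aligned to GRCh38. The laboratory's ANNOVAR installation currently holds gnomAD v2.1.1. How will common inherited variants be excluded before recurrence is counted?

We will install gnomAD v4.0 or later and use it to annotate normalized calls, because the older annotation can miss very common alleles that would then be counted as recurrent mutations. Missing frequencies will never be interpreted as low ones. Variants will be excluded above 5% East Asian or Korean frequency in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or KOVA 2, except at known somatic hotspots. As additional exclusions are not necessarily inherited, we will tag each with its reason and retain it for review.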